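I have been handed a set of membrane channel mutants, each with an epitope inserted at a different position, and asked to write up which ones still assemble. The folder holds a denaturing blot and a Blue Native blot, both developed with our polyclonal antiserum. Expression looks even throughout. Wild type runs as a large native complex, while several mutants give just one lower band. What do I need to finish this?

Above all, I need duplicate native blots from one extract, one probed with the antiserum and one for the tag, backed by an independent test of function. A lower band shows only where antibody bound. The insertion could spoil a dominant epitope while neighboring subunits cover the rest, leaving a real complex invisible. Even expression after denaturation does not rule that out, and the tag antibody can fail too.

I will check membrane delivery and detergent solubility, titrate both antibodies on native blots, and include untagged wild type, a null and a working variant tagged elsewhere. For function, I want bilayer recordings and a cellular transport assay.

A specific full-size band with either probe means some complex forms, though I cannot say how much. Activity without that band suggests a hidden, scarce or detergent-sensitive complex, or an active smaller form. I will write "impaired assembly or stability" only where both probes show smaller forms alone and function changes to match. For today, the entry is "complex not detected."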